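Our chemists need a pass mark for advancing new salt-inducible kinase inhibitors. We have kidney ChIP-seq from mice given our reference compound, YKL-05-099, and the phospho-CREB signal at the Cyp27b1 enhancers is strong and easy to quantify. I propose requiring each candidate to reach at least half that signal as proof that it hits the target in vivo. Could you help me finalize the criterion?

Strong phospho-CREB signals can arise when YKL-05-099 raises parathyroid hormone (PTH), which then stimulates the kidney from upstream. Your cutoff could therefore reject good inhibitors that leave PTH alone. This rise is not universally observed, so check your reference first. Track PTH and the opposing hormone FGF23 between 30 minutes and 24 hours, including collection time. Run structurally distinct SK-124 alongside it. If that recruits CRTC2 while only your reference raises PTH and phospho-CREB, your marker is probably hormonal. In that case, base the pass mark on CRTC2 recruitment.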